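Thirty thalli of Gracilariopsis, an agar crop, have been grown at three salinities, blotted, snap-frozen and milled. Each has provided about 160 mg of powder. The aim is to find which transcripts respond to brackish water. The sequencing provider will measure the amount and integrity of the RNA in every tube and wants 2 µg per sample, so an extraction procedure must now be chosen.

The intact RNA in a tube can be written as:

Recovered RNA = starting RNA × fraction escaping RNases × fraction retained during purification.

The tissue fixes the first term. The second falls whenever thawed material sits with active enzymes, which favours immediate denaturation in guanidine. The third falls with every transfer and incomplete precipitation, which favours a short silica column procedure, unless contaminants obstruct binding.

Brown seaweeds contain abundant phenolics and alginate, the likely reason that CTAB/LiCl repays its handling losses there. Agar-producing reds have fewer interfering compounds despite their abundant polysaccharide. With them, CTAB incurs those losses for little benefit, and polysaccharide content gives no grounds for a specialist kit either.

So vortex the frozen Gracilariopsis in guanidine buffer, centrifuge, combine the supernatant with an equal volume of ethanol and load a silica column. Wash, spin dry, elute and digest the DNA. Expect a fourfold or greater advantage over CTAB, generally with better integrity.

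The mechanism is inferred and few species have been examined, so verify yield and integrity on three aliquots of one powder.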